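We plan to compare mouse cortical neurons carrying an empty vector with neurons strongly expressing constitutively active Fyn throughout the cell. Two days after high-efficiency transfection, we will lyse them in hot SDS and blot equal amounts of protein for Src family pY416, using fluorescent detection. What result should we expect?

A lysate merges compartments, which can hide a change confined to one of them. Something similar happens when gelatin digestion beneath cells is pooled with digestion farther away, understating whichever changes more. In neurons, Csk knockdown can activate kinase near the plasma membrane while barely altering lysate pY416, probably because internal kinase stays unaffected. That experiment calls for surface biotinylation, SDS-free lysis and a comparison of pull-down with input.

Such masking requires the change to be local, though, and your active Fyn is abundant throughout the cell. Expect a clear increase in whole-lysate pY416. Go ahead with hot SDS, run both conditions on one membrane at unsaturated loads, and compare them directly.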